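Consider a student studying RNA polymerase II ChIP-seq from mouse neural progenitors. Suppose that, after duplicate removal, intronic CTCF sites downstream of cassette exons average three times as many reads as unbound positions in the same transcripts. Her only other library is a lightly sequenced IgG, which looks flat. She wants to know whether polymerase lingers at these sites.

**What can she conclude now?** She has read accumulation of undetermined origin. These sites are over-represented in input chromatin, which unbound positions and sparse IgG can both miss.

**What should she add?** She needs input of the same protocol and similar depth. She should plot it at both site sets, then compare deduplicated ChIP reads per input read.

**How should she read the outcome?** If input also triples, she should report no detectable enrichment beyond input. If the ratio rises, she should exclude an input dip and claim pausing only with a coincident sense-strand GRO-seq peak.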